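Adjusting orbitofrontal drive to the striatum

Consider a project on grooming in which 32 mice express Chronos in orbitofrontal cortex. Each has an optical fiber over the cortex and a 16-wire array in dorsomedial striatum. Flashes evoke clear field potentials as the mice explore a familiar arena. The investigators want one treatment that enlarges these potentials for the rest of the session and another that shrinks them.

Most people would try theta-burst for the increase and low-frequency stimulation for the decrease, as in slices. Those choices work in some awake preparations, but here expect almost no change from either theta-burst or 5 Hz. Predicting reversed effects is no safer. The likeliest way to shrink the response is several minutes at 60 Hz, and a lasting increase cannot be promised. These expectations rest on little evidence, and other laboratories have mixed results, so screen the candidates first.

Divide the mice among four conditions:

- Controls receive only test pulses on the same schedule, to measure drift.
- The theta-burst group receives four pulses at 50 Hz per burst, with ten bursts at about 10 Hz, repeated ten times.
- The low-frequency group receives 5 Hz for 15 minutes.
- The high-frequency group receives 60 Hz for five minutes.

Set power beforehand for dependable responses, at roughly 8–30 mW. Probe with 15 ms flashes at 0.2 Hz for 30 minutes on each side of induction. Score peak-to-peak amplitude within 100 ms after each flash, keeping wires where baseline scores significantly exceed those for the 100 ms before it.

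Calculate 100 × amplitude / mean baseline amplitude minute by minute, then average each mouse's wires, which are correlated. Report each group's change minus the controls' change, with a confidence interval.

A flat result is informative only if the light drives spikes and the response is able to change. The 60 Hz condition checks for depression, while cocaine (20 mg/kg, intraperitoneal) checks for acute enhancement. Film the arena, since speed rises during 60 Hz delivery and drops later.

Avoid crediting frequency alone, because the 60 Hz block delivers 18,000 pulses and theta-burst only 400. The screen also cannot exclude small or delayed effects, or separate synaptic change from cortical excitability.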